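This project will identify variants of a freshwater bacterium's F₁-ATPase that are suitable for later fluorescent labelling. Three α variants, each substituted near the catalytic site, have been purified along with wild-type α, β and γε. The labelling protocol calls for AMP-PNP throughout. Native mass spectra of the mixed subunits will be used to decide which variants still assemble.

The primary outcome will be detection of α₃β₃γε, scored separately for every combination of variant and nucleotide. Screening in AMP-PNP alone could reject usable variants, because either an analogue or a catalytic-site substitution can allow two αβ pairs to join while leaving the third out. Scoring dimers could instead pass defective variants.

1. Each α will be mixed with β and γε at 3:3:1 and held for one hour at 4 °C with 2 mM MgCl₂ and 2 mM ATP, ADP, ATPγS or AMP-PNP. A fifth mixture will lack nucleotide.

2. The ammonium acetate measurement buffer will retain magnesium and the matching nucleotide to limit dissociation.

3. Peaks will be matched to M(γε) + n[M(α) + M(β)] for n = 1 to 3, allowing for tags, substitutions and loss of ε.

4. A negative score will require rings in the wild-type ATP sample at identical settings, and will be cross-checked by size-exclusion chromatography.

Evidence for these effects is narrow and inconsistent across laboratories. The analyst will therefore check the wild-type series first to establish which nucleotides suit this enzyme.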